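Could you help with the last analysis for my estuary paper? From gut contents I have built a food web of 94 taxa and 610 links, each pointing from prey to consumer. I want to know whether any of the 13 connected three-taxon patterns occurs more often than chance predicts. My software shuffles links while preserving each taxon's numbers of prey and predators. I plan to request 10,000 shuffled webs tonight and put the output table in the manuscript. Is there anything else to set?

Plan on at least four runs. Such programs usually make each web by switching links in the previous one, so a run can linger among similar webs. That tends to understate the spread, and even with 10,000 webs, a rerun can change a reported p-value by many orders of magnitude.

First, find out what your software tests. Many programs use concentration, a pattern's count divided by the count of all connected triples. Shuffling changes that denominator too, so count and concentration can give opposite verdicts. Your question concerns counts, so commit to those now, compute both, and describe a high concentration as a larger share of triples.

Next comes the essential check. Give each run a different seed and save the counts from every web. Compare histograms, means, standard deviations and verdicts across runs. Estimate each run's effective sample size as N/(1 + 2Σρ), where N is the number of webs and Σρ sums the autocorrelations over positive lags. This cannot replace the comparison, because a trapped run may look healthy alone.

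If runs disagree, increase the switches before and between samples. Alternatively, build independent webs by randomly pairing link ends and discarding every invalid web whole, though that will probably be too slow here. If disagreement remains, report significance as unresolved.

Then calculate p = (b + 1)/(N + 1), where b webs match or exceed your observation. Avoid converting z-scores, since counts may be skewed or have several peaks, and claim nothing below about one over the effective sample size. Use a Bonferroni threshold of 0.05/13. Correlate the patterns' counts across shuffled webs, since several hits may be one finding.

Finally, report the statistic, sampler settings, fold enrichment, empirical p-value and range across runs. How often food webs suffer these problems is unknown, and agreement, although reassuring, does not prove uniform sampling.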